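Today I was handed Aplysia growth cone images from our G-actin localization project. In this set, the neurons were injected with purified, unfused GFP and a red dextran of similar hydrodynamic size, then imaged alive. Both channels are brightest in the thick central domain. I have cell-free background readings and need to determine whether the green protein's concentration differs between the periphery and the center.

I should use the ordinary volume ratio: subtract background, mask negligible dextran, calculate GFP/dextran, and divide each cone's peripheral value by its central value. A result near one means an even distribution.

Had the green signal been DNase I staining, I would need live-extracted sister cells to measure probe bound to filament ends and mitochondria, which can conceal peripheral enrichment. This signal comes from free GFP, which targets neither and occupies the same cytosol as the dextran. The plain ratio answers my question.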